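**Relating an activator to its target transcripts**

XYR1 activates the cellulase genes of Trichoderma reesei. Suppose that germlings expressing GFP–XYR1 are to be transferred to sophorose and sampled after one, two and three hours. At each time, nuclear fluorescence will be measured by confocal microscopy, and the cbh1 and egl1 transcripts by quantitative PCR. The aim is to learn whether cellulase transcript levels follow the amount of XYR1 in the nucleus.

Plotting transcripts directly against fluorescence assumes that the GFP is still attached to XYR1. In this system that assumption needs testing. From the first to the third hour of induction, non-denaturing extracts contain progressively less full-length fusion and more GFP-sized material, despite protease inhibitors. The nuclei, by report, are intensely fluorescent.

Degradation of XYR1 in living cells, with the GFP surviving, is the probable cause. However, cleavage in vacuoles or during extraction could give similar bands while leaving the nuclear protein largely intact. Neither the image nor a routine blot can therefore be accepted alone, even when the cytoplasm is dark. Proceed as follows.

1. At every time point, image the culture and promptly harvest cells for RNA and protein, so that all measurements describe the same moment.
2. Divide each protein sample. Snap-freeze one portion for routine extraction and lyse the other at once in TCA or hot SDS. The one-hour and three-hour pairs provide the decisive early and late comparison.
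3. Run the pairs side by side at 20 µg of total protein per lane, resolving the fusion from free GFP at 27 kDa, and probe with anti-GFP.
4. Include an untagged strain to identify nonspecific bands. Mark free GFP with 0.35 µg of total protein from a strain expressing it from a strong constitutive promoter. Add a stable fusion to detect general degradation, remembering that it may survive handling that breaks a more fragile protein.

The denatured samples determine what goes on the horizontal axis. Where they contain mainly full-length fusion both early and late, plot transcripts against nuclear fluorescence, and replace the routine extraction if it generates fragments. Where fragments remain prominent in them, describe the micrographs as GFP signal only, and plot transcripts against the full-length band from those lanes, labelled as whole-cell XYR1.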